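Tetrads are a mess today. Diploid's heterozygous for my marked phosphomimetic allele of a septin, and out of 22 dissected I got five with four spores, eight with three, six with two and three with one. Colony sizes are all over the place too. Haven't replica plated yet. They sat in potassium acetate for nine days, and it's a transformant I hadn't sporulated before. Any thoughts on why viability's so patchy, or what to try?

My best bet is a problem with that particular transformant, such as aneuploidy or a ploidy change picked up during transformation. You have 59 of 88 spores alive, or 67%, and the spread is about what random death would give. A simple lethal allele would cap tetrads at two survivors, so your thirteen with three or four argue against that. Mixed colony sizes also fit unbalanced chromosomes.

Replica plate before changing anything, after giving the small colonies another day or two and photographing the plate. Score the marker and mating type. If the marker is 2:2 in complete tetrads and about half of all survivors carry it, the allele isn't what's killing them. Odd ratios or non-maters point to extra chromosomes, in which case switch transformants. Include YPG, since petites could explain some small colonies.

Next likeliest is handling. Nine days in acetate is usually fine, but older asci can fall apart easily, and overdigestion or rough needle work costs viability. Try a culture at four to five days, digest for about five to ten minutes at 30°C in 0.5 mg/ml Zymolyase 20T with 1 M sorbitol, then dilute gently, put it on ice and dissect onto fresh YPD.

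The allele could also contribute. If marked spores are scarce or consistently small, germinate at 23 to 25°C, since septin defects are often worse when warm, and look for elongated buds or chains. Check the empty positions under the microscope too, as misshapen microcolonies suggest a septin problem more than ungerminated spores do.

The deciding experiment is to sporulate this clone, two independent transformants and the parent together, then dissect about 20 tetrads each. A good lab strain should give around 90% viability. If only this clone is poor, discard it. If the parent is poor too, suspect handling or the background. If all the transformants are poor but the parent is fine, suspect a dominant effect, and test a marked wild-type allele alongside.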